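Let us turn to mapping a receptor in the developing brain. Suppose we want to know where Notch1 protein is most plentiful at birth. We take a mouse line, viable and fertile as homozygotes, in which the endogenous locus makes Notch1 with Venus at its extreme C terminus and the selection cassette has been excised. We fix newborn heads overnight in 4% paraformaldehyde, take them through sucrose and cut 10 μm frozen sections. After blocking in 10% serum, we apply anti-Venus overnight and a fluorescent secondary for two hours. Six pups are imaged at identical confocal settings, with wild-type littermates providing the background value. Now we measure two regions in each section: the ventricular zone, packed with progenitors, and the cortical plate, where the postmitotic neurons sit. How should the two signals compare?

Immunostaining a fusion tag works best when the tag stays with the protein, survives fixation and leaves expression undisturbed. Expression from the endogenous locus, removal of the cassette and healthy homozygotes all argue that this fusion behaves reasonably normally. Antibody detection also removes any dependence on Venus maturing or remaining fluorescent after fixation.

Notch1 differs from a simple stable protein because it is cleaved. A C-terminal tag follows the membrane-bound receptor and then the released intracellular domain, which is rapidly degraded. Active progenitors could therefore lose tag faster than neurons. To reverse the comparison, however, that loss would have to outweigh their much greater Notch1 expression. Only part of the receptor pool is activated at any time, and progenitors continually replenish it. Degradation also represents a real loss of Notch1, so the stain remains a fair measure of abundance, although it does not measure signalling directly.

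Regional intensity also assumes comparable tissue composition. The ventricular zone is densely packed, which raises signal per area, while the cortical plate contains Notch1-positive blood vessels that can raise its average above the neuronal level. Vessels occupy too little area to be likely to reverse the order, and can be excluded when drawing regions. Cell packing reinforces the expected difference, so the regional ratio should not be read as a per-cell ratio. Wild-type sections account for autofluorescence and nonspecific antibody binding in each region.

The ventricular zone should be clearly brighter than the cortical plate after background subtraction. Radial glial progenitors still express abundant Notch1 at birth, and should show mainly membrane and cytoplasmic staining along the ventricle. The cortical plate should give a weaker signal, plausibly above wild-type background, with some distinct vessels. The exact ratio must be measured, but its direction should reflect the true distribution of Notch1 protein.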